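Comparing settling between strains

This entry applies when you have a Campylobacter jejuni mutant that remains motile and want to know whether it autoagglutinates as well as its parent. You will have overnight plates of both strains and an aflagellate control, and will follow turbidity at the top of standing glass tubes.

1. Suspend cells to OD600 1.0 in 5 mL of Mueller-Hinton broth with 0.002% Tween-20, because PBS and plain broth can conceal partial defects.
2. Read the top 1 mL immediately to establish a baseline.
3. Resample after 24 undisturbed hours at room temperature, since slow mutants may catch up by 48.
4. Compare strains using 100 × (initial OD − later OD) / initial OD, which allows for starting differences.
5. Pilot PBS and plain broth alongside, because this recipe is only narrowly tested. One negative medium cannot establish normal flagella.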